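**Judge endothelial junctions with protein tracers rather than quantum dots**

In rat microvascular endothelium grown under flow on a biotinylated capture substrate, 15–20 nm streptavidin quantum dots show higher apparent permeability than smaller proteins. At baseline, expect roughly four times the value for avidin, with diffuse signal that spares nuclei. Size therefore predicts the wrong order of readings, and treating high dot signal as junctional leak could make you reject a sound monolayer.

The following procedure is workable, though not shown to be better than alternatives.

1. Use FITC-avidin to assess junctions, and phycoerythrin-NeutrAvidin if you need a larger probe. Confirm linear fluorescence and spare binding capacity in cell-free channels.
2. Perfuse each tracer separately at 0.09 µM in Ringer's solution with 1% albumin, and record luminal intensity.
3. Image the substrate every 2 minutes for 20 minutes, during brief tracer-free flushes. Calculate permeability as the accumulation slope divided by luminal intensity, multiplied by the channel's volume-to-wall-area ratio.
4. After the baseline, add 10 nM platelet-activating factor and overlay deposits on cell outlines. Expect avidin along junctions, the larger protein at three-cell corners, and dots across cell bodies. These protein patterns describe the stimulated barrier, since baseline deposits are barely visible.
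5. Report dots separately, as apparent permeability.

The dots may cross through cells and bypass junctions, but crossing isn't established. Dots that stick to or stay inside cells could give the same pattern.

Before reporting crossing, perfuse an unstimulated monolayer with dots as above. Flush with excess free biotin, image, detach the cells intact without protease, and reimage, subtracting dot-free background. Confirm by staining that cell membranes are gone and the coating remains. Confirm also that dots on a cell-free biotinylated channel survive identical treatment. Signal that stays where cells lay supports crossing, without proving the route. Signal that leaves indicates cell association, so calculate permeability only from what remains.

This behavior is known for one cell type and one dot formulation, without fluid flow across the wall. It isn't established for other dots, other cells or intact vessels. High dot signal can also accompany real leak, as it does after platelet-activating factor. Yet 20 minutes of 10 µM hydrogen peroxide strips the glycocalyx and raises apparent dot permeability severalfold without significantly changing avidin permeability.

Size ranking remains appropriate for free diffusion and for similarly charged proteins of very different sizes that both pass through junctions. If your question is whether junctions leak, use proteins and look for faster accumulation along cell borders. If it is whether dots cross, remove the cells and count only what stays.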